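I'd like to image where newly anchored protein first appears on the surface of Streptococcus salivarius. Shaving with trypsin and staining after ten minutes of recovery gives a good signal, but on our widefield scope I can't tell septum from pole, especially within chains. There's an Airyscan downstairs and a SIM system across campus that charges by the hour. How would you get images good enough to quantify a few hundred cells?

I'd use the Airyscan, and add a second colour that marks the septum independently. Its lateral resolution of roughly 140 nm should be enough for cells just under a micron across, and much of your ambiguity comes from lacking a landmark, since a junction within a chain can be either a late septum or two new poles.

Add a fluorescent D-amino acid such as HADA at 250 to 500 µM for the last five minutes of recovery to mark active wall synthesis. Chill, wash and fix promptly in 2 to 4% formaldehyde for about 20 minutes, so anchoring doesn't continue during staining. Detect your protein with a bright dye such as Alexa Fluor 488. A red wheat germ agglutinin conjugate can supply an outline if it stains your strain evenly. Mount on agarose pads or polylysine-coated No. 1.5H coverslips so the chains lie flat.

Use the 63x/1.4 oil objective in super-resolution mode, with pixels around 40 nm and z-steps around 150 nm. Keep acquisition and processing settings constant, and check channel alignment with multicolour beads. Ten to twenty fields will usually give a few hundred cells, and I'd collect that from each of three independent cultures. Include cells fixed straight after shaving to reveal leftover protein, plus a strain lacking the target or a no-primary control.

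In Fiji with MicrobeJ, segment on the wall signal, correct chain boundaries by hand, and extract intensity profiles along each cell's long axis. Sort these by cell length into demographs, and compare septal and polar intensity at each division stage. Try two and five minutes of recovery too, because in ten minutes a labelled septum can be well on its way to becoming a pole.

Pay for SIM only if the pilot shows that you need to separate the septum from closely flanking rings. It reaches about 100 to 120 nm, and one session with your best samples should cover that.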